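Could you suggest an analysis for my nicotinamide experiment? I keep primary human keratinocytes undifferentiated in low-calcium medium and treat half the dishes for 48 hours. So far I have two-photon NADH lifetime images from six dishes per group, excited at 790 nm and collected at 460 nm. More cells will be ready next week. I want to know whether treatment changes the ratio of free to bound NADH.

The natural first move is to fit two exponentials and call the slow one bound NADH. But your cells contain abundant keratin, which also emits blue light, decays in about 1.5 ns and overlaps mitochondria. Neither masking nor a good fit excludes it.

Above all, image next week's cells at 720–750 nm, because interference climbs steeply from about 780 nm.

To choose the setting, sweep 725–810 nm on NADH, keratin, their mixture, your cells and fibroblasts. A climb toward 1.5 ns in your cells but not the fibroblasts suggests keratin. Stay below that climb.

Fit two exponentials convolved with the instrument response, then compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Some keratin signal will remain, so label a₁/a₂ an apparent ratio.

Immunoblot both groups, since a nicotinamide effect on keratin could resemble a metabolic one. If feasible, silence keratin 14 beside a non-targeting control and look for a shorter τm. Silencing may itself affect metabolism, so it can flag interference but cannot correct your numbers.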